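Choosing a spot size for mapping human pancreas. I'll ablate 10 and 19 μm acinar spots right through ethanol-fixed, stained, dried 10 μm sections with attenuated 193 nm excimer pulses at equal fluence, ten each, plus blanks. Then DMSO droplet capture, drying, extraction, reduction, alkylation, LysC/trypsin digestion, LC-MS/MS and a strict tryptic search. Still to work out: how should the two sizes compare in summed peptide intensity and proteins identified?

Peptide bonds absorb strongly at 193 nm, so some backbones could break at sites unrelated to trypsin, leaving fragments that a strict search would miss. To bias this comparison, though, the fraction lost would have to depend on spot size.

There is little reason for it to. The light is absorbed within roughly a micrometre or less, far below either diameter, and both spots are removed layer by layer at the same fluence through the same thickness. The dose per unit of tissue is therefore essentially equal. A break also spoils only the tryptic peptide spanning it, leaving the others from that protein searchable. Photocleavage may lower both yields, but it should leave their ratio about the same, so the strict search is fine for this choice.

Summed intensity should follow the volume removed. The 10 μm spot takes about 0.79 pL and the 19 μm spot about 2.8 pL, a ratio of (19/10)², or 3.6. At roughly 0.1 to 0.2 ng of protein per pL, that is about 80 to 160 pg versus 300 to 600 pg before losses. Expect the larger spot to give roughly three to four times the tissue peptide intensity, comparing unnormalised values after excluding the added proteases and contaminants seen in the blanks.

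Protein identifications should also rise, but probably by less than 3.6-fold. Abundant digestive enzymes and ribosomal proteins should appear at both sizes, while the extra material lifts scarcer proteins over the detection limit. The smaller spot's list should be largely a subset of the larger one's, with more missing values across the ten replicates. Absolute counts will depend on recovery and instrument sensitivity.

Use 19 μm for deeper, more consistent coverage of acini, and choose 10 μm where resolving roughly single-cell features is worth a shorter protein list.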